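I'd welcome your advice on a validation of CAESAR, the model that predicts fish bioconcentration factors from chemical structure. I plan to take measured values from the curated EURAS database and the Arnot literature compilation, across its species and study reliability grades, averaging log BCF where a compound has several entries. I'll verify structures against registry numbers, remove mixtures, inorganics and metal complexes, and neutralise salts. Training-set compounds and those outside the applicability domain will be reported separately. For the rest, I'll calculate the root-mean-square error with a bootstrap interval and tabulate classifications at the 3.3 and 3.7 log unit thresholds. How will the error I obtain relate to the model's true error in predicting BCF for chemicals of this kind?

With structures checked and training compounds excluded, it is natural to read your RMSE as the model's prediction error within its domain. It actually measures disagreement between the model and the reference values, and both contribute. If their errors are independent, the observed RMSE squared is approximately the model's error squared plus the variance of the reference error.

What matters is whether that second term is appreciable. Reference scatter of 0.2 log units would barely affect an RMSE of 0.7. Your pool, however, includes species with several-fold differences in lipid content and different metabolic capacities, along with studies that used nominal water concentrations or never reached steady state. Scatter of roughly 0.4–0.5 log units is plausible for such data. Averaging helps for well-studied compounds, but many will have only one or two entries. As an illustration, an observed RMSE of 0.75 with reference error of 0.45 implies a model error of 0.60.

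Some of the error is also directional. Short exposures and overestimated dissolved concentrations tend to lower the measured BCF of hydrophobic chemicals, making the model appear to overpredict. Your bootstrap interval will not remove either effect, since it resamples the same reference values. The two thresholds are only 0.4 log units apart, so some apparent misclassifications near them will be errors in the measurements.

Your figure will therefore probably overstate the model's error in predicting a well-measured, standard-test BCF, by enough to matter. Make the primary analysis the reliable studies on guideline species, lipid-normalised where possible, and report the full pool separately. Compare reliable and pooled values for the same compounds, so that differences in chemistry do not confuse the comparison. Finally, estimate reference variance from independent replicate studies, after removing records duplicated between the databases, and use it to give an approximate noise-corrected RMSE beside the raw one.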